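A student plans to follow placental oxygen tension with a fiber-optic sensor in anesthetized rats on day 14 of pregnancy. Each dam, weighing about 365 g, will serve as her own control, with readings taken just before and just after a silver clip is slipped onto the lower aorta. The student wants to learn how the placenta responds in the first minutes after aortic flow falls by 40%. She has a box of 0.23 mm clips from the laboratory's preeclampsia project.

**1. Will her clips deliver the intended reduction?**

No. Despite the 40% commonly quoted for this size, it nearly closes the aorta on placement, removing roughly 85% of downstream flow.

**2. Which gap should she try first?**

She should try about 0.43 mm, the starting size for an immediate 35–40% drop.

**3. How can she confirm it?**

Evidence for that size is limited, so she should put a transit-time probe below the clip in pilot dams, calculate 100 × (1 − flow after / flow before), and adjust the gap in small steps.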